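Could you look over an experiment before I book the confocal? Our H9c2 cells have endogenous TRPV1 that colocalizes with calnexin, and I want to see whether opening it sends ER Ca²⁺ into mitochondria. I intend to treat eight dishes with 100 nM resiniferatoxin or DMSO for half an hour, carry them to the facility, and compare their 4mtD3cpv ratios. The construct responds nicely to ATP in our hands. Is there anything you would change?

I would change the sensor first. Use mito-R-GECO1, because TRPV1 releases ER Ca²⁺ so gradually that the matrix increase can escape 4mtD3cpv. Your ATP response is a much bigger event and offers no assurance here.

Next, drop the half-hour treatment. By then the initial increase can have turned into a decrease, giving you the opposite answer. Also, 100 nM may do nothing. Potency at the ER is poorly defined, so titrate to 10 µM, preferably while measuring ER Ca²⁺.

Two days after transfection, put the cells in room-temperature Ca²⁺-free buffer with 1 mM EGTA and take an RFP image every 5 seconds. Collect a baseline, add agonist on the stage, follow it for several minutes, and end with 1 µM ionomycin. Divide each cell's fluorescence change by its background-corrected baseline, compare with DMSO, and count responders.

Run 10 µM 5′-iodoresiniferatoxin both before agonist and by itself, and add a knockdown because these doses are high. Finally, measure matrix pH in sister dishes, as alkalinization also makes this probe brighter.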